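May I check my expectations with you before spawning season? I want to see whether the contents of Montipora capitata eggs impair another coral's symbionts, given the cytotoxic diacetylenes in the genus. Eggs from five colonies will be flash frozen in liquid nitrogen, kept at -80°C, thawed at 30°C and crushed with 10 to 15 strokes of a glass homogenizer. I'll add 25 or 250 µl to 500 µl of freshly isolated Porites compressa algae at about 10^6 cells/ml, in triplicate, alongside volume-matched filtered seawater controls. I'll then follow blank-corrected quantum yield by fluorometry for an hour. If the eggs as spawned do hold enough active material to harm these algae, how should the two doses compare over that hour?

I'd expect the 250 µl dose to lower quantum yield sooner and further than the 25 µl dose, while the seawater controls stay roughly steady. The low dose should give a slower, smaller decline, possibly a slight one within the hour. If the material is very potent, both could end up near zero, and you'd see the difference mainly in the early readings.

Working through the volumes, 25 µl in 525 is about 5% homogenate, and 250 in 750 is about 33%. That's seven times the concentration, and ten times the material per algal cell. Lipophilic compounds such as these diacetylenes should enter membranes readily, and isolated algae have no host tissue around them, so an hour is a reasonable window for photosynthetic damage to appear.

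I do ask myself whether frozen eggs can stand in for fresh ones. For that to change the answer, freezing would have to destroy most of the activity or create a good deal of new activity. But these are small molecules, with no folded structure to lose. Liquid nitrogen and storage at -80°C largely halt enzymatic reactions and greatly slow oxidation, and a brief thaw at 30°C is barely warmer than the water the eggs are spawned into. What freezing mainly does is rupture membranes, which you're about to do with the homogenizer anyway. Both doses also come from the same preparation, so a modest loss of potency would leave their order intact. I'm comfortable with the freezing.

Your volume-matched controls cover the different dilutions of the algae, and yield is a ratio, so it shouldn't depend much on cell density once each dose's egg background is blanked out. I'd go ahead as planned, with closely spaced readings over the first ten or fifteen minutes, when the high dose may be falling fastest.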